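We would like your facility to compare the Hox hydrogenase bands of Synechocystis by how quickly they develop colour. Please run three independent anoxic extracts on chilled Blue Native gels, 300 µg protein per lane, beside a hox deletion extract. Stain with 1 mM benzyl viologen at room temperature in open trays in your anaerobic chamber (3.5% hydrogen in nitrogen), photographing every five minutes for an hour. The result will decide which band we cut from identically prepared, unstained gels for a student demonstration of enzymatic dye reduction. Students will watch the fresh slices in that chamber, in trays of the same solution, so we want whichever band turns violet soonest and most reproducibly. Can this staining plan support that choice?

The first concern is that speed of colour development mixes enzyme abundance, activation lag and intrinsic activity. That would undermine a claim about which complex is the better catalyst. Here, however, the aim is to find the slice that turns violet first, and a band that wins through abundance serves the students equally well.

The chemistry could also be limiting. At 3.5% hydrogen and neutral pH, the hydrogen couple sits near −370 mV, close to that of benzyl viologen. Reduction should therefore be partial, but even a fraction of 1 mM dye is strongly coloured. Open trays allow hydrogen to be replenished, and any delay from residual oxygen or enzyme reactivation belongs in the comparison, since the students will use the same chamber and solution.

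Colour might arise from something other than Hox, which the deletion extract tests directly. Residual Coomassie and native pigments could make some bands harder to read, but the time series separates developing violet from fixed colour, and the students will face the same backgrounds.

The remaining issue is whether a ranking in whole gels carries over to slices. Dye and hydrogen enter mainly through the gel faces, and cutting leaves the thickness unchanged. The new edges may speed exchange slightly, but should do so similarly for each band. The slices will also be fresh and identically prepared, so storage introduces no difference. Three independent extracts should expose an erratic band, and although five-minute photographs may leave a close tie, either band would then suit the demonstration.

The plan measures the property needed under essentially the conditions of use, so it can support the choice. I recommend running it as proposed and cutting the Hox-dependent band that colours earliest and most consistently.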